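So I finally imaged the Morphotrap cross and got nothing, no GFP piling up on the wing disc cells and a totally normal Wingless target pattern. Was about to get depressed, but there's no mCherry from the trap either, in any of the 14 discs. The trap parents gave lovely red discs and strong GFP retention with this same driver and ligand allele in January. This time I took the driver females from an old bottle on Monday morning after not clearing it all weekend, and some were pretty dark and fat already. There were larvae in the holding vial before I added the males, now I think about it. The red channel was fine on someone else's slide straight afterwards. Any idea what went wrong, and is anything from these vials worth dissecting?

Your females almost certainly weren't virgins. Larvae in the holding vial mean that at least some had already mated in the driver bottle, so you were probably dissecting driver stock offspring with no trap. That explains all three negatives and says nothing against the experiment.

The vials may still be useful, because later offspring are more likely to be from your trap males. Screen live third instars under a fluorescence dissecting scope and dissect only those with red discs, checking that they also have the intended ligand genotype. If none are red, bin the vials.

Meanwhile, I'd reset the cross today:

1. Clear the bottle completely and collect within 8 hours at 25°C, or about 16 hours at 18°C. Pale females with a visible meconium are safest.
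2. Hold them in small groups for three or four days and discard any vial with larvae. Eggs alone are fine, since virgins lay them too.
3. Cross about ten virgins to five trap males, flipping every two days.
4. Select red larvae before dissecting, and image trap-negative controls at the same settings.

If you're short of virgins, set up the reciprocal cross too, provided nothing relevant is X-linked. Should verified virgins still give no red discs, test the driver against a UAS reporter and the trap against another driver to find which stock has changed.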